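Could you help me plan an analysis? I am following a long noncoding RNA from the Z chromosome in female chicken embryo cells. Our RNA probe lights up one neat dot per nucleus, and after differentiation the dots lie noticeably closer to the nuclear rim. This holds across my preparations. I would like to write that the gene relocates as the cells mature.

For now, write that the RNA focus changes position. Transcripts can gather away from their gene, and being noncoding does not tell us whether yours do.

At both stages, label the RNA using a biotinylated probe and tyramide, then denature and hybridize a contrasting DNA probe to the locus. Measure their centre-to-centre separation in 3D against a cutoff of about three confocal z-steps.

If they consistently coincide, test relocation using the DNA coordinates. If many are apart, retire the dot as a gene marker and follow your single Z locus by DNA FISH.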